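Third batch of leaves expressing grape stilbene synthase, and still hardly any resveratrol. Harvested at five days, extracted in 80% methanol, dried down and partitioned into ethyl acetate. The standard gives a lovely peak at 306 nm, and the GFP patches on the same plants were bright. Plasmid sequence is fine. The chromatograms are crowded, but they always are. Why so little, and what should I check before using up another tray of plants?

Your leaves are most likely making resveratrol and converting it to piceid, its glucoside, as plants expressing stilbene synthase commonly do. Piceid elutes earlier on C18 and partitions less well into ethyl acetate, so you may be discarding much of it and overlooking the rest in those crowded traces.

You can test this with leftover material. Run the crude methanol extract and the aqueous layer, if you kept it, beside a GFP control. Look for an earlier peak with a resveratrol-like spectrum, absorbing broadly at 305 to 320 nm, and compare it with a piceid standard, often sold as polydatin. In negative mode LC-MS, look for m/z 389 or the formate adduct at 435, fragmenting to 227.

Then dry an aliquot, redissolve it in 50 mM sodium acetate at pH 5, and incubate with almond beta-glucosidase at 1 to 2 mg/mL overnight at 37 °C, alongside a no-enzyme control. If resveratrol appears, you have your answer. Drop the partition and either quantify both compounds or hydrolyse routinely and report total resveratrol.

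If nothing is released, check recovery by spiking resveratrol into control leaf before extraction. Poor recovery points to oxidation or incomplete redissolving, so grind frozen, dry below 35 °C and redissolve in at least 50% methanol. Use amber tubes too, because light produces the cis isomer, which peaks near 285 nm and is easy to underestimate at 306 nm.

If recovery is good, consider precursor supply and expression. Bright GFP shows that infiltration worked, but doesn't prove the synthase is made, so check by RT-PCR or blot for a tag. Then use just two or three plants, include p19, and infiltrate 0.5 to 1 mM p-coumaric acid into half the patches on day three, harvesting a day or two later. If feeding raises total stilbenes, co-express AtMYB12 to boost supply, bearing in mind that it also increases competing flavonols.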